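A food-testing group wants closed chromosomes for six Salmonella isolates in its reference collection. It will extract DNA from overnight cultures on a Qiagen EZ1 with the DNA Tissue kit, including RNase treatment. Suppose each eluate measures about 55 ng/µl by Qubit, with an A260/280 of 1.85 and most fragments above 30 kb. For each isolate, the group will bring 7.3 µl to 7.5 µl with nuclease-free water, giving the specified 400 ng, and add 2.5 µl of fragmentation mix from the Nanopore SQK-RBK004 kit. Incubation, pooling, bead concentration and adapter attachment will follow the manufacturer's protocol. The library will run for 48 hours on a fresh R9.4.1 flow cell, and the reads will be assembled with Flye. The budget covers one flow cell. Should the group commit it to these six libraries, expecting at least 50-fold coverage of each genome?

Six Salmonella genomes of about 4.8 Mb need roughly 1.5 Gb for 50-fold coverage. A fresh flow cell with a good library should give several times that, enough to absorb uneven barcodes and unclassified reads. Fragments above 30 kb should yield reads that span the ribosomal operons, and Qubit measures double-stranded DNA selectively, so I trust the 400 ng. Capacity, length and quantity all look adequate.

What else comes with that DNA? The eluate makes up 7.3 µl of a 10 µl fragmentation reaction, so anything left from extraction reaches the transposase almost undiluted. The EZ1 binds DNA to magnetic silica using chaotropic salts and then washes it, and traces of salt or alcohol can carry over. An A260/280 of 1.85 says little about either, and neither Qubit nor fragment size would expose them. The protocol does include beads, but only after fragmentation, when any inhibition has already happened.

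That matters because the transposase attaches the barcoded ends to which the sequencing adapters are joined. If it works poorly, I would recover plenty of long DNA from the beads, load an apparently good library, and find most pores sitting empty. All six samples share an extraction method, so they would probably suffer together. Yield could fall far enough to use up the coverage margin and leave chromosomes unclosed, with no second flow cell available.

I do not know that these eluates are inhibitory, and they might work. But nothing measured so far tests it, and a cleanup costs about an hour and some DNA, against the group's whole sequencing budget. I would not commit the flow cell to the libraries as described. I would first bead-purify each eluate, handling it gently and eluting in a smaller volume of dilute Tris, then confirm an A260/230 near 2 and remeasure by Qubit to set the 400 ng input. With those libraries I would go ahead, fairly confident of exceeding 50-fold coverage for all six.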